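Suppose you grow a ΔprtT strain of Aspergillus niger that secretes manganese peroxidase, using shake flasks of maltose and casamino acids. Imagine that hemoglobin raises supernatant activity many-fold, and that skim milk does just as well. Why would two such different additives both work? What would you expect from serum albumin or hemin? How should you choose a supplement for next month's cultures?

**Why would both work?** Milk at 7.5 g/L and soy protein at 5 g/L supply no heme, yet they equal or surpass 2.5 g/L hemoglobin. The boost therefore cannot establish a heme deficit. Protein is the likely contributor. It might occupy leftover proteases, or feed the fungus slowly and shift pH or growth, but these ideas are untested.

**What about albumin and hemin?** Albumin reaches roughly half of hemoglobin's activity, and adding more doesn't help. Used as the only protein control, it falsely suggests that the rest requires heme. Autoclaved hemin does nothing here, although poor solubility or uptake could be responsible.

**How should you choose?** Labs disagree, so test your strain. Grow triplicates with nothing added, 7.5 g/L autoclaved milk, 2.5 g/L filter-sterilized hemoglobin, 500 mg/L fresh unheated hemin, and milk plus hemin. Measure on the second and fourth days, subtracting the untransformed host's signal in each medium. Keep milk if it matches hemoglobin's gain, and include hemin only if it improves on milk alone. Otherwise, take the strongest supplement.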